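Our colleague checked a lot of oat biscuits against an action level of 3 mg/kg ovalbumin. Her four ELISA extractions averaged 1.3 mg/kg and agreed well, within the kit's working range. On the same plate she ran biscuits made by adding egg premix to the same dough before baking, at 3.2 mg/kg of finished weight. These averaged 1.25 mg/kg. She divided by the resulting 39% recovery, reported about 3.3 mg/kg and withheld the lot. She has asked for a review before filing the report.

Her calculation is appropriate, and the lot should stay withheld.

A single recovery factor becomes misleading when it is measured at a much higher concentration than the sample contains. Baked egg can be recovered about half as efficiently at a few mg/kg as at around a hundred, so a factor borrowed from a concentrated control can make a failing lot appear acceptable.

Her control contains 3.2 mg/kg, almost exactly the action level, and its reading nearly coincides with the sample's. The egg went through the oven in the same dough, and its concentration was based on finished weight. The factor therefore describes the conditions in which she used it. Any change in recovery between readings of 1.25 and 1.3 is too small to matter.

The arithmetic also holds, since 1.25/3.2 is 0.39 and 1.3/0.39 is about 3.3 mg/kg. Such low recovery is credible for trace egg after baking. She should attach her normal uncertainty and file the report. The result may be indistinguishable from the action level, but it gives no basis for release.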